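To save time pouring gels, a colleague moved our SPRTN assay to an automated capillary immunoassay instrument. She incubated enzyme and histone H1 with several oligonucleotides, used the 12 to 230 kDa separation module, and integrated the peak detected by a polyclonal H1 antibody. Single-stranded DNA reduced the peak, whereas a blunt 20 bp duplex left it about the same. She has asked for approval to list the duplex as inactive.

The entry should read "inconclusive." Such duplexes do stimulate SPRTN, chiefly to shave roughly 2 kDa from the C-terminal tail of H1. In a capillary, as on a blot, the shortened protein still binds antibody and can fall within the parent peak. The released peptide lies far below this module's range. Her single-stranded control establishes only that the instrument detects more extensive digestion.

She should repeat the comparison with H1 carrying one Cy5 on a cysteine at its C-terminal tip, purified away from free dye. She also needs direct fluorescence detection and a separation that retains 2 kDa peptides. A Tris-Tricine gel will serve if she stops it before the front exits and images entire lanes before staining.

A two-hour series with purified duplex should be compared with no-DNA, no-enzyme and inactive-enzyme reactions. If a small fluorescent species accumulates above those controls as the parent loses signal, the duplex belongs among the activators, however steady its antibody peak looks.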